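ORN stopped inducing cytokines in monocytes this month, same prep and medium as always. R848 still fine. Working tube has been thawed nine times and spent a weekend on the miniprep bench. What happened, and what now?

Your ORN has most likely degraded. Miniprep resuspension buffer contains RNase A, so that weekend is the main suspect, with nine thaws adding opportunities for contamination. The normal R848 response shows that the cells and TLR7/8 signaling are fine.

- Discard the working tube after comparing it with untouched or new stock, alongside R848 and carrier-only controls. If only the fresh ORN works, you have your answer.
- If both fail, replace the delivery reagent, if you use one, and make fresh complexes in serum-free medium. ORN needs a carrier, whereas R848 does not.
- If that fails too, order a new ORN lot.

From now on, make single-use aliquots in RNase-free water and store them at −80°C, using filter tips and pipettes kept away from minipreps.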